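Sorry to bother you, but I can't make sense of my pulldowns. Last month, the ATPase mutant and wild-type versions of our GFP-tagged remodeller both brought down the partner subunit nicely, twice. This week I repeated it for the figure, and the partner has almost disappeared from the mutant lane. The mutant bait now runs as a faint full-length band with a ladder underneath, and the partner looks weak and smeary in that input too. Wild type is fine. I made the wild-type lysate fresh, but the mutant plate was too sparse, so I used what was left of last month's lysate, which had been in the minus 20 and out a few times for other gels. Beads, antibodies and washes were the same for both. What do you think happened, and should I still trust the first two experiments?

Your old mutant lysate has most likely degraded through storage at minus 20 and repeated thawing, and yes, I'd still trust the first two experiments. The ladder is typical of proteolysis, and the partner is already damaged in the input, before it meets the beads. This week's comparison therefore says nothing about the mutation.

Repeat with both lysates made fresh on the same day, seeding a spare mutant plate and waiting until both cultures are ready. Lyse on ice with freshly added protease inhibitors, clear the lysates, match total protein and bind for about an hour at 4 °C. Heat an input sample in SDS buffer straight away. I'd expect both the full-length bait and the partner to return.

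If the ladder persists, lyse some cells directly in hot SDS buffer. A clean band there points to breakdown during handling, so use new inhibitors and work faster. A ladder there too suggests breakdown in the cells. In that case, particularly if the mutant plates are sparse again, try shorter or lower expression, since ATPase-dead remodellers can be toxic.

In future, snap-freeze single-use aliquots and keep them at minus 80, and always compare lysates with the same history. If last month's blots have the inputs and controls you need, one could serve as the figure.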